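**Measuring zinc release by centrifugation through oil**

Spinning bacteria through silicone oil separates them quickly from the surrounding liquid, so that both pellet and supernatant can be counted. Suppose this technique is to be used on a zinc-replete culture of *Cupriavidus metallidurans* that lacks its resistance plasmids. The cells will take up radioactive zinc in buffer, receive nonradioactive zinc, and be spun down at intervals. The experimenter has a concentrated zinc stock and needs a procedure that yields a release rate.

The counts in each pellet reflect a balance between label that has left the cells and label that has entered or returned. Unlabeled zinc, the chase, dilutes the outside tracer and tips that balance toward loss. It is natural to expect a larger excess to work better, but the cells take up the chase as well, and the counter cannot see that metal.

In this strain, zinc-replete and in buffer, a 1 mM chase gives an initial net efflux roughly 40% slower than a 0.1 mM chase. Label still leaves, but the strain looks like a poorer exporter. Overload is the likely reason, through inhibition of the cells or dilution of the tracer inside them, although zinc bound or precipitated outside the cytoplasm could be trapping label instead. Slower loss of counts therefore does not by itself show less total export.

Proceed as follows.

1. Load the cells with 1 µM radioactive zinc for 20 minutes.
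2. Spin a sample through oil to obtain the starting pellet counts.
3. Add unlabeled zinc to 0.1 mM, rather than 1 mM. This choice matters most.
4. Spin equal samples at intervals for 20 minutes, spacing the early ones closely.
5. Subtract background and calculate the fraction retained as pellet counts at each time divided by starting pellet counts.
6. Take the initial downward slope as the net fractional rate of loss.

The lower dose is a partial fix. Even 0.1 mM roughly doubles cell-associated zinc in growth medium, and it is not expected to stop tracer uptake, so the concentration belongs beside every reported rate.

When adapting the procedure to another organism or metal, divide one loaded batch between the customary chase and a tenfold lower one that still greatly exceeds the tracer. Plot retention against time for both. If the stronger chase consistently leaves more label, try the weaker one first.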